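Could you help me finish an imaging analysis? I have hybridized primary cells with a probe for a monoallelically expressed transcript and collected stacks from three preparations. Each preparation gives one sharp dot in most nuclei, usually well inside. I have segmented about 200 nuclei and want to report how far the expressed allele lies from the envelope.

First find out whether those dots touch the gene, because released RNA can form an equally sharp, reproducible focus elsewhere. Repeat the RNA staining with tyramide development, then denature and add a differently coloured DNA probe for the locus. In nuclei showing both alleles, measure each dot's 3D distance to the closer one, using a cutoff suited to your resolution, around 1 µm. If dots consistently pass, measure from the tagged DNA signal to the envelope. If many fail, abandon this tag. Until then, label your results as RNA positions.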